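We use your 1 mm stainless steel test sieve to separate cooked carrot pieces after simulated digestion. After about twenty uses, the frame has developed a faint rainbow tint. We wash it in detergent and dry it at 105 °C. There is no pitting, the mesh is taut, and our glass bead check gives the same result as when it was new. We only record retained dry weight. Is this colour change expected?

Yes, a faint rainbow tint is common on stainless steel after repeated washing and drying, and you can keep using the sieve. The colour comes from light interfering in an extremely thin surface film, usually traces of detergent or water minerals, or a slight change in the steel's natural oxide layer. Drying at 105 °C is far too mild to damage the steel.

With no pitting, a taut mesh and an unchanged bead check, there is no reason to doubt your results. The film's mass is negligible for retained carrot weights, and if you weigh the carrot on the sieve, taking a clean, dry tare for each run accounts for it anyway.

If you would like to remove the tint, wipe the frame with white vinegar or about 5% citric acid on a soft cloth, leave it for a few minutes, then rinse well and dry. A final rinse in deionised water after each wash helps stop it returning. Avoid bleach, steel wool and abrasive cleaners, and rinse promptly after each digestion, since acidic, chloride-rich fluids can cause pitting if they dry on the metal.

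Carry on with your usual bead check. The sieve would only need replacing if that result shifts or you see pitting, slack or broken wires, or mesh lifting from the frame.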